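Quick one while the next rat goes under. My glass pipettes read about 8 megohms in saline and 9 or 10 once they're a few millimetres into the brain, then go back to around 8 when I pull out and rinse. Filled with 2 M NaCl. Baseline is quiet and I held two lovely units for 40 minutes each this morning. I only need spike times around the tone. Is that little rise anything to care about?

No, that's normal, so carry on. Brain tissue conducts less well than saline and presses around the tip, which easily adds a megohm or two. The return to 8 after rinsing suggests the tip is neither staying plugged nor broken, and a rise that small won't affect spike times around the tone. With a quiet baseline and two 40-minute holds, I'd keep the pipettes and filling solution exactly as they are.

I'd only swap a pipette if its resistance climbed to several times the starting value and stayed there, with more noise or fewer units, which suggests a clog, or if it suddenly fell well below 8, which usually means a chipped tip.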